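Dear student,

Anyone timing mice on a balance beam would assume that a clumsy animal takes longer to cross. But a mildly impaired mouse may drop onto its belly and crawl, arriving as soon as a healthy one that walks. The deficit emerges when someone scores how each animal crossed.

Whenever we record only an end result, a second means of achieving it can cover for the first. Keep that in mind as we turn to your project.

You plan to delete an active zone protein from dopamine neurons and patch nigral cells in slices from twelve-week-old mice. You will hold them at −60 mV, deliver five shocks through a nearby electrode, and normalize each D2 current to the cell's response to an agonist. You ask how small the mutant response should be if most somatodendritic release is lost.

Your current, like a crossing time, says nothing of how it was achieved. Release from dopamine neurons is the walking. The crawling is release from norepinephrine axons, which your shocks also excite and whose transmitter activates D2 receptors. Expect more current than the surviving release warrants, and hence too modest a role for your protein. Normalizing won't help, since both sources share the receptors.

The comparison fails in one useful respect. Crawling replaces walking, whereas these axons contribute in healthy tissue too, so you must correct both genotypes. Their share is small in controls but can approach half in mutants. After a stable baseline, apply 1 µM UK14,304 for about eight minutes to quiet them through their α2 autoreceptors. Average three peaks, then verify recovery with 1 µM idazoxan. Compare the genotypes on the amplitudes that remain in UK14,304.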